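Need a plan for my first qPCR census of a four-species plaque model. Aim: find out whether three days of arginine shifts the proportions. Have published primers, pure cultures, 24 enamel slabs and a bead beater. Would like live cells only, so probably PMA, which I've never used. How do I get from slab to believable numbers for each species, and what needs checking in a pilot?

I'd use six slabs for the pilot, then three independent runs of three arginine and three control slabs. Match the media's starting pH, since arginine base is alkaline.

Rinse each slab, scrape into 1 mL PBS, sonicate gently and split. Give one half 50 µM PMA, ten minutes in darkness and 15 minutes under blue LEDs, keeping it cool. Leave the other untreated for total DNA. Pellet both, bead beat (0.1 mm beads, three 45-second bursts, icing between) and column purify.

Run triplicate qPCRs with extraction blanks, no-template controls and genomic standards for each species. Convert to genomes per slab using genome size and dilution factors.

In the pilot, check that:

- Each primer pair is 90 to 110% efficient and ignores the other three species.
- PMA delays heat-killed cells by about seven cycles or more, and live cells by under one. If suppression is weak, dilute the suspension or treat twice. Very short amplicons also suppress poorly.
- A known four-species mixture returns the expected proportions. If Gram-positives fall short, beat longer.
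- Tenfold diluted extract comes up about 3.3 cycles later. Less suggests inhibition.
- Sonication disperses clumps without lowering CFU. Some stresses make Streptococcus mutans biofilms harder to break up. Arginine may not, but check treated and control suspensions under the microscope, and give every slab the shortest routine that disperses both.

Treat runs as your replicates, and report absolute numbers alongside proportions. PMA measures membrane integrity, so if it proves unreliable, use total DNA plus selective plating.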